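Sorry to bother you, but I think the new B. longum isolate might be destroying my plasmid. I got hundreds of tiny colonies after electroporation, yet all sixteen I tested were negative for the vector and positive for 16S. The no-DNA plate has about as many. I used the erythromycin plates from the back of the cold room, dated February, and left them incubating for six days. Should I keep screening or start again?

Start again with fresh plates. Equal growth on the no-DNA control means your selection failed, so these colonies tell you nothing yet about plasmid destruction. Most likely the old erythromycin had lost potency, and six days let untransformed cells creep through. The isolate could also be naturally resistant, or you could be growing a contaminant, which a universal 16S PCR wouldn't distinguish.

Before electroporating again, spread untransformed cells at your usual plating density on fresh agar with 0, 0.5, 1, 2, 5 and 10 µg/mL erythromycin, alongside an old plate. Add the antibiotic once the agar has cooled to about 50°C, and include a strain carrying the vector if you have one. Growth on the old plate but not its fresh equivalent confirms the plates were at fault. If it grows throughout, check the culture's purity and identity, then switch to chloramphenicol or spectinomycin after testing susceptibility.

Repeat at the lowest concentration that stays clean, often 2 to 5 µg/mL, with about three hours of anaerobic recovery and another no-DNA control. Read the plates at two to three days, and restreak on selection before PCR.

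If both plates then stay empty while the same DNA transforms a known strain, restriction becomes a reasonable suspect. At that point, try plasmid from a dam/dcm-negative E. coli and look for restriction systems in the genome.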